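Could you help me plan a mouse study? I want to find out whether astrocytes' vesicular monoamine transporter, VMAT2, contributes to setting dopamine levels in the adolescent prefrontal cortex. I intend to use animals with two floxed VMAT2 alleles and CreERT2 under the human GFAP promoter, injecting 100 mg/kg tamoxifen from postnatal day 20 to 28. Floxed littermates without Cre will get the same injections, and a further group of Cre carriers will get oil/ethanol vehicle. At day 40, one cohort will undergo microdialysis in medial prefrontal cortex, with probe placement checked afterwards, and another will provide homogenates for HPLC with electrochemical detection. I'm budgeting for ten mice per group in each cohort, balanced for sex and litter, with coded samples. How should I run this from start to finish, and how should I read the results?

The attribution depends on Cre sparing dopamine neurons, since losing their VMAT2 would itself lower dopamine. Constitutive human GFAP-Cre does reach neurons through embryonic radial glia, but your enzyme needs tamoxifen. By day 20, midbrain dopamine neurons are long postmitotic and should not use this promoter. The postnatal stem cells that do use it mainly supply the olfactory bulb and dentate gyrus. Substantial deletion in the prefrontal dopamine projection is therefore unlikely, and your vehicle group addresses tamoxifen-independent leak.

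Tamoxifen can also affect growth, puberty and dopamine signalling, but your Cre-negative littermates share that exposure, making them the primary comparison.

Your design is sound, so I would go ahead. Allocate within litter and sex, inject from day 20 to 28, track weights and house vehicle animals separately to avoid tamoxifen transfer. In a few extra mice, confirm recombination and VMAT2 loss in prefrontal astrocytes, with preserved VMAT2 in tyrosine hydroxylase-positive midbrain neurons. Implant guides around day 35. On day 40, perfuse artificial CSF at about 1 μl/min, equilibrate for around two hours, collect three or four 20-minute baseline samples into acid, and verify placement. Dissect the second cohort rapidly at the same time of day, homogenize in cold perchloric acid and measure dopamine, DOPAC, HVA and noradrenaline.

A dialysate difference between induced mice and both controls would support a role for astrocytic VMAT2 in setting extracellular dopamine. A fall with higher metabolite-to-dopamine ratios would fit less storage and more breakdown. Tissue dopamine mostly reflects axonal stores, so it may stay unchanged without contradicting the dialysis. With ten mice per group and confirmed deletion, a null result argues against a large contribution but leaves a small one open. Because deletion extends beyond the cortex, showing that prefrontal astrocytes specifically are responsible would require a local deletion or rescue.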